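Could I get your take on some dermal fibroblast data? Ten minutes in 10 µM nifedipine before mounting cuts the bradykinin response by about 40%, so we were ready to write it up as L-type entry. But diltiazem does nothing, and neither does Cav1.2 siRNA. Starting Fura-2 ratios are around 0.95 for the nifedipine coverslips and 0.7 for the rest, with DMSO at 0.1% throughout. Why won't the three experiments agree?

They probably disagree because nifedipine is doing something other than blocking L-type channels. The clue is the starting ratio of 0.95 against 0.7. Blocking entry should leave the baseline alone or lower it, so something has happened during those ten minutes before you record. With diltiazem and the siRNA both negative, I wouldn't write this up as L-type entry.

My best bet is that nifedipine is itself raising calcium, as it can in some fibroblasts and other non-excitable cells. The mechanism is uncertain, but it may partly drain the stores that bradykinin draws on. The higher baseline also shrinks the calculated response. Compare absolute peaks in your existing traces: if controls rise by about 0.6, that 0.25 offset could explain the whole 40% with no change in peak. The other candidate is optical interference, since nifedipine absorbs and breaks down under the UV used for Fura-2.

The quickest test is to mount untreated cells, record two minutes of baseline, add fresh, light-protected nifedipine, and watch for the full ten minutes before bradykinin. Run DMSO alongside and inspect both raw channels. A real calcium rise sends 340 up and 380 down, whereas a shift in only one, or both in the same direction, suggests an artefact. Unloaded cells will reveal any added fluorescence, and Fluo-4 gives you a check away from the UV.

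If the rise is real, repeat it just after switching to calcium-free buffer with 0.5 mM EGTA. A rise that persists comes from stores, and one that disappears needs entry. A smaller subsequent ionomycin release than in time-matched vehicle, still calcium-free, would support depletion. Subtracting the nifedipine-only trace won't rescue the experiment, because it can't undo altered stores or signalling.

To give L-type channels a last fair test, confirm your knockdown and look for a response to 50 mM KCl, replacing equimolar NaCl. If cells ignore KCl but still respond to bradykinin, L-type entry is unlikely. If KCl works, try 0.1 to 1 µM nifedipine, again recording the wash-in, since even 1 µM can raise calcium. A dose that does nothing alone but reduces both the KCl and bradykinin responses would reopen the case. If 10 µM still has the same effect in verified knockdown cells, report it as most likely independent of Cav1.2.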